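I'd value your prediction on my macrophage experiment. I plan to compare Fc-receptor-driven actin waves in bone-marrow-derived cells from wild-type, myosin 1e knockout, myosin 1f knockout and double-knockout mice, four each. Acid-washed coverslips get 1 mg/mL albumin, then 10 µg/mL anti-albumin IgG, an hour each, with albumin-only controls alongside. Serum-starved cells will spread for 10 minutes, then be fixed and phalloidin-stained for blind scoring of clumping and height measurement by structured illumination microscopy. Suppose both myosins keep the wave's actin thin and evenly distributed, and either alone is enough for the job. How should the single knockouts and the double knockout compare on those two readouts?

If either myosin suffices, each single knockout retains a working motor and should build a normal wave. Only removing both releases the constraint on actin thickness and distribution. What needs checking is whether anything else separates the genotypes.

One concern is that a coverslip cannot be engulfed, so prolonged, frustrated engagement might expose defects that a closing cup would never show. However, every genotype meets the same surface, ten minutes is comparable to the time needed to engulf a large particle, and the waves use the same Fc receptor signalling and branched actin machinery as cups. Geometry could alter the size of the effect, which matters when extrapolating to particle uptake, but the prediction concerns the waves themselves. The albumin-only controls check their dependence on antibody.

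Optical error might also fail to cancel. Structured illumination resolves roughly 300 nm axially, and brighter clumps can appear taller if their edges are set by a fixed intensity threshold. Blur would hide a height difference only if the waves were all near or below that limit, whereas such structures are plausibly half a micrometre or more tall. Measuring width at half-maximum intensity along the vertical axis largely removes the brightness bias.

Both single knockouts should therefore resemble wild type, with thin, even waves, little clumping and similar heights. The double knockout should still form waves, but a clearly larger fraction should be clumped and their actin should be taller. The expected pattern is a step at the double knockout, with no intermediate phenotype in the singles.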